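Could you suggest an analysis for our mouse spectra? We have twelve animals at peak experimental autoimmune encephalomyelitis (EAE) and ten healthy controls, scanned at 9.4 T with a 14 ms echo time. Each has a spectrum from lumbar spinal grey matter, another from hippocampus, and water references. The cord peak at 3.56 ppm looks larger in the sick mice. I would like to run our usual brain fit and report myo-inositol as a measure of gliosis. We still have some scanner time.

Your voxel is in lumbar grey matter, where glycine is an abundant neurotransmitter and appears to supply most of that peak. A brain fit that omits it can credit its signal to myo-inositol. Integration will not help, because the signals lie about 15 Hz apart and cord lines are usually broader than that.

1. Put both glycine and myo-inositol in a basis matched to your sequence. This matters most. Fit out to 4.2 ppm so that myo-inositol's 4.06 ppm resonance constrains its estimate.
2. Check that the voxels cover grey matter consistently, and discard spectra with water linewidths above about 28 Hz.
3. Run the fit again without glycine and compare residuals at 3.45–3.65 ppm. Including it should clearly help in cord and make little difference in hippocampus.
4. Keep estimates with Cramér-Rao bounds up to about 15%, and state how many mice pass in each group. Myo-inositol may be the one that mostly fails, in which case its change is undetermined.
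5. Spend your spare scanner time on phantoms and a few mice at an echo time near 30 ms. Coupling suppresses myo-inositol there, whereas glycine should persist with some loss.
6. Verify that creatine is steady against water before comparing ratios.

Your increase is more plausibly glycine, although myo-inositol could contribute. Assign it to myo-inositol only if that compound's other resonances rise too. If the fit supports raised glycine, describe altered amino acid metabolism accompanying neuroinflammation. Your mice may well have gliosis, but showing it will take separate evidence, such as astrocyte and microglial staining.

The evidence for this reading covers one model at one stage and lacks adjuvant-only controls, so the checks in your own animals are worth doing.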